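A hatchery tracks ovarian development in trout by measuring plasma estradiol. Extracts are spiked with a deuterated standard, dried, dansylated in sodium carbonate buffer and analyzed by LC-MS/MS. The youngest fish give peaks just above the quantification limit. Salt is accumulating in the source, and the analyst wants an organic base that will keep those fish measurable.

The choice follows from how a peak arises. Its area is A = kny, where n is the amount of estradiol, y is the fraction derivatized and k is the instrument response. The deuterated standard shares y, so their ratio cancels it. At fixed noise, however, the quantification limit varies as 1/y.

With the familiar catalyst 4-dimethylaminopyridine (DMAP), expect roughly two thirds of the buffer yield, which lifts the limit by about half and loses the youngest fish. With pyridine-3-sulfonyl chloride, expect under half the yield. Quinuclidine should preserve the yield with either reagent.

Therefore, add dansyl chloride and quinuclidine free base in acetonitrile, supplying enough base to capture the HCl formed. Begin at 60 °C for 15 minutes, then vary base and time to a plateau.

At equal n and k, 100 × A(quinuclidine)/A(buffer) is the relative yield, which should approach 100%. Verify this in equally spiked, identically desalted trout extracts, because the evidence is narrow, and then determine the limit in plasma. The ranking depends on the reagent, as DMAP does promote labeling with the activated aryl fluoride MPDNP-F.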